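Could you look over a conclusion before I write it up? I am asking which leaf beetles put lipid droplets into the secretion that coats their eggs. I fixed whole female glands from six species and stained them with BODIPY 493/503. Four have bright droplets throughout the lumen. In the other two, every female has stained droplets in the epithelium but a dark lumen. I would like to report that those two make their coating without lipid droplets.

Treat those two as unknown for now. The epithelial droplets prove that BODIPY reached the wall, but they cannot tell you that it got through. Walls can differ in permeability between relatives, and all females of a species could share the same barrier. Evidence for this is limited and comes from flies, so test your beetles directly.

What matters most is to cut open additional fixed glands and stain again with the secretion exposed. Check in transmitted light that it has not washed away, then image beside the cut. Open glands from a bright species too, to verify that droplets withstand the handling. Skip detergents and solvents, since they may remove lipid.

Support this by looking for globules in fresh glands under differential interference contrast (DIC), and by staining opened glands with a chemically different dye, such as Nile Red, checked on your positives.

If luminal droplets now stain for neutral lipid, score them present. If both dyes are negative and DIC reveals no similar globules, report no detectable neutral lipid droplets, which still allows polar or finely dispersed lipid. Any disagreement leaves the species unknown.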